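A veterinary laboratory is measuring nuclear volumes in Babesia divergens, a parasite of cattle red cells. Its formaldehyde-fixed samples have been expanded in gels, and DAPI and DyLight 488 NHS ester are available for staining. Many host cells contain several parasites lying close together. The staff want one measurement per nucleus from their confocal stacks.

Blur adds neighbouring DNA signals together, so thresholding can join nuclei. A boundary signal peaks between them, so subtracting it deepens the dividing valley. Therefore, threshold S = DAPI − ester.

This requires the ester to mark boundaries. In expanded Plasmodium-infected cells, dye in plain PBS marks protein density, whereas 10 µg/mL in PBS with 3% bovine serum albumin marks host, parasite and nuclear membranes. Hence, stain with albumin present.

That effect is unexplained and needs validating in Babesia. Test both diluents on one divided gel, requiring nuclear rims and uneroded interiors in S.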